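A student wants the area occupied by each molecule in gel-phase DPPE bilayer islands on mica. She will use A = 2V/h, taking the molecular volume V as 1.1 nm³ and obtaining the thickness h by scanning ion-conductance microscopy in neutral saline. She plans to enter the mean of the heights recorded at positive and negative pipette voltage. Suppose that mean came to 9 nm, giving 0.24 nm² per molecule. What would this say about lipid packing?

**Question 1. Would the result show unusually tight packing?**

No. A DPPE bilayer about 5 nm thick is expected to average near 9 nm when scanned on mica at +100 and −100 mV, in DC mode with a fine pipette. Apparent height depends on bias because lipid and mica differ in surface charge, even though DPPE is zwitterionic. The error passes directly into the area. A thickness of 5 nm would give 0.44 nm², nearly twice her value.

**Question 2. Why does the mean not remove the error, and how could she recognise the problem?**

The two readings do not lie symmetrically about the true thickness. The probable reason is that the pipette's distance from the surface is greatest near zero charge and decreases for either sign, so reversing the voltage does not simply reverse the error.

She should scan one edge at +100, −100 and again +100 mV, pipette relative to bath, waiting 2–5 minutes after each switch. If possible, the frame should include one bilayer lying on another. A reversible change at the mica step alone indicates the artifact, whereas failure to return suggests drift or a changing sample. Matching readings would not prove the height, since both can be low.

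**Question 3. Which thickness belongs in the formula?**

She should use the step between two stacked DPPE layers, where identical surfaces make the offset cancel. For DPTAP, such a step is independent of bias and matches atomic force microscopy (AFM). Without a stack, she should use AFM in the imaging buffer at about 100 pN to limit deformation, comparing the result with the expected molecular height because charge can affect AFM too.

An uncorrected +100 mV scan comes within about 1 nm, but that allows roughly 20% error in area. To judge packing, she should discard the mean and recalculate from the stacked step or AFM.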